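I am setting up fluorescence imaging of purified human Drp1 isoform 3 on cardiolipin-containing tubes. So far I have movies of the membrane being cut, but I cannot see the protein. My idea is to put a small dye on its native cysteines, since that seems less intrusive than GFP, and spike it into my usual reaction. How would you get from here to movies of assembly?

Start by making each candidate probe work alone, because the unlabeled Drp1 in a spiked reaction can conceal an inactive one. Small size is no protection: standard Alexa 488 maleimide labeling all but erases lipid-stimulated GTPase activity.

1. Prepare mEGFP fusions or a BODIPY-FL iodoacetamide conjugate, and check solubility. GFP weakens Drp1 at either end, while BODIPY can keep stimulation but may cause aggregation.

2. Compare each with wild type by malachite green, using 1 µM protein and 1 mM GTP at 37 °C. Adding 100 µM lipid as 25:75 cardiolipin:DOPC liposomes must clearly raise the rate. Compare the rates themselves too.

3. Confirm that the probe alone stays on tubes after a ten-minute incubation and a wash.

4. Image one that passes, for example 0.5 µM C-terminal fusion with 0.5 µM unlabeled protein and 1 mM GTP at 25 °C.

5. Compare cutting with unlabeled Drp1 on tubes of matching radius, below 200 nm, and use less probe if it drops.

Findings vary among labs, so check even the recommended fusion yourself.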